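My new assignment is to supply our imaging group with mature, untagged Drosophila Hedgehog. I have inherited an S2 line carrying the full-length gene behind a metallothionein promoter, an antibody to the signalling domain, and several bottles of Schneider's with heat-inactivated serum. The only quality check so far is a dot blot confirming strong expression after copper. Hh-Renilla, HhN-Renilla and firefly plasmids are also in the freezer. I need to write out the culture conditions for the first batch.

I should put cholesterol into the complete medium before inducing, and keep it there until harvest. Every mature Hh molecule uses up a cholesterol molecule during self-cleavage, and fly cells cannot manufacture any. Serum alone might leave much of my product as precursor in the ER. The dot blot would look just as good, and I would probably blame a weak supernatant on the sticky anchor.

My provisional recipe is 40 µL of 250× water-dispersible cholesterol per 10 mL, which is 1×. It goes in for five days, including all splits and feeds. Induction follows in fresh medium containing cholesterol and 100 µM copper sulfate, with collection 36 hours later.

I can't promise a gain yet. The evidence is from overexpressed luciferase fusions, so I need to check untagged protein with our serum. I'll run that schedule at zero, half, single and double strength, plus carrier alone if obtainable, since something like cyclodextrin might change release by itself.

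This needs a proper western. From the lysates I'll quantify product near 20 kDa and precursor near 45 kDa, then take f = product/(product + precursor). Production gets the least cholesterol that brings f to its plateau without harming the cells. Blotting equal volumes of medium will show whether I actually collect more.

The freezer plasmids allow a parallel check. Once transfected, both reporters get the same doses and timing, with firefly tracking health. Their secretion ratio R is activity in medium over activity in lysate. If sterol is scarce, supplementation should improve the full-length reporter's f and R and give HhN no boost. Using that reporter's own f, R/f estimates release relative to mature cellular protein, assuming equal light output and release of cleaved protein only. It won't measure anchor strength, as the constructs travel differently.

The batch sheet will give dose, f and reporter R, and say that palmitoylation is untested.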